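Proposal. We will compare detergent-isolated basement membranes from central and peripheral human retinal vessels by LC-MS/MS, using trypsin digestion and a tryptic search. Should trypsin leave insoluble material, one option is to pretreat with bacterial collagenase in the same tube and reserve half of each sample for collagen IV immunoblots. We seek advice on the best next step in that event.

Review. The fallback adds a second assay to cover a loss that has only been assumed. When the target is abundant, processing often leaves quite enough for direct detection. Sequencing offers an example: some purified alkaline extracts of tuberculosis cultures make good libraries, although alkali separates the paired strands that the method requires. The explanation is unknown.

In this proposal, collagenase does remove helical peptides from the search, but the resistant NC1 domains probably go on yielding intense ones. The applicants would surrender half their tissue while underrating data already in hand.

Collagen IV stays among the leading components when the whole digest is analyzed. Expect roughly 13–21% of matrix peak area, a range that rests on limited evidence and describes signal, not absolute content. I recommend treating undivided samples with collagenase at a final 250 U/mL for 24 hours at 37°C, then reducing, alkylating and trypsinizing overnight. Verify dissolution, retain the tryptic search, and use α1:α2 near 2:1 as a rough check.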